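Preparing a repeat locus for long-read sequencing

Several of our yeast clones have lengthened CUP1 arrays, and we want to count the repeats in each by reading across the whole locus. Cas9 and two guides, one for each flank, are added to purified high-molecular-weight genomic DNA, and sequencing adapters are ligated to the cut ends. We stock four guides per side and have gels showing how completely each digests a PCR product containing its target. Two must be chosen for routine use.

1. Take the most efficient guide on each flank. Molecules cut at both ends give the best recovery of the full locus, so a poor guide on either side costs useful reads.
2. Do not weaken either side. Unequal guides are advisable when both flanks are nicked in dividing yeast to add repeats, because two strong nicks can then expand an array poorly. That concern depends on replication and repair in living cells. Our substrate is purified DNA, which undergoes neither, so the gel ranking is the right basis for choosing.
3. Check that both targets are unique and lie outside the repeats, since an internal cut would split the array and spoil the count.
4. Dephosphorylate the DNA, inactivate the phosphatase, and then digest with both guides. This favors adapter ligation at the fresh cuts.
5. Pipette gently with wide-bore tips, because shearing preferentially removes the longest arrays.
6. Count repeats only in reads containing both flanks, as partial reads give only a lower bound.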